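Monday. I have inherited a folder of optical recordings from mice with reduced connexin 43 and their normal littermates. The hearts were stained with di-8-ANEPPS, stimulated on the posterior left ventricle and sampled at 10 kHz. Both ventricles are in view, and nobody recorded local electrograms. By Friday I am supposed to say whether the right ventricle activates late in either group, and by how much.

The natural first move is to take 50% crossings and subtract left from right. But that treats each trace as one wavefront, and through a thin right wall I am probably seeing septum too. A slow second rise would inflate the amplitude and put my crossing about 2 ms late. I could invent a phenotype that way.

So I'll begin with barely filtered upstrokes, label their shapes, and see whether the fast-then-slow ones lie where the map looks late. Then I'll retime all sites by the Savitzky–Golay derivative peak, using the shortest stable window and making sure it picks the early, steep part. I'll map the difference between the timings and redo delays and velocities for each genotype.

That should remove about half of any such error, leaving perhaps 1 ms. Those sizes are weakly supported, so I can't just subtract them. Friday's report gets both timings, with any 1–2 ms lag at two-phase sites marked unresolved. To settle it, I'll request unipolar recordings and compare their steepest downstrokes with nearby optical times.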